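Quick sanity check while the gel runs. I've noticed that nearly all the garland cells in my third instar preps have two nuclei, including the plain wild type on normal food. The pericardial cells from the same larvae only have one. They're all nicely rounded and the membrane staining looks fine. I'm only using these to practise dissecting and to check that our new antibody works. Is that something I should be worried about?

No, that's completely normal. Garland cells fuse during development and are typically binucleate by third instar, while pericardial nephrocytes usually have one nucleus. Rounded cells with clean membrane staining suggest that your dissections are going well.

For the antibody check, a few things help:

- Use the paired nuclei to confirm that you have garland cells, along with their position around the oesophagus where it meets the proventriculus.
- Don't worry about the occasional cell showing one nucleus, as the second is often in another focal plane.
- Include a prep without primary antibody, imaged at the same settings, since nephrocytes can autofluoresce. A knockdown or mutant is the better test of specificity if you have one.

Leaving the proventriculus attached gives you a handle and makes the cells harder to lose during washes.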